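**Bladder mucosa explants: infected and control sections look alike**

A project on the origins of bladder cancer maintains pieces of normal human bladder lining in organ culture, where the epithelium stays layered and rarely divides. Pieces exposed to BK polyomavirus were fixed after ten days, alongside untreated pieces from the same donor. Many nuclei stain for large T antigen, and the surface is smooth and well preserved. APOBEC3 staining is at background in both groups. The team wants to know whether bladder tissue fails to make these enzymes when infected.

**Likely cause:** The explants were probably fixed before the response developed. In intact urothelium, APOBEC3 becomes visible late, as damaged infected cells are pushed out through the surface. Even two weeks in, viral proteins can be abundant with almost no APOBEC3.

**Remedy:**

1. Repeat with infected and mock explants fixed at about day 21. Plenty of infected cells should remain despite shedding.
2. Search several section levels for nuclear inclusions, dissolving nuclei and departing VP1-positive cells.
3. Stain APOBEC3 together with a viral protein, and include a positive staining control.
4. Compare infected cells, adjacent virus-negative cells and distant cells with the mock as separate groups. Expect most of the signal in the adjacent cells.

**If it persists:** Where extrusion is still absent, extend the next culture, provided the mocks remain healthy. Shorten it if little epithelium survives. Accept a negative only when late-stage foci are present and the control stains.

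The three-week figure comes from limited, qualitative evidence in ureter, so let the appearance of your sections confirm it for bladder.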